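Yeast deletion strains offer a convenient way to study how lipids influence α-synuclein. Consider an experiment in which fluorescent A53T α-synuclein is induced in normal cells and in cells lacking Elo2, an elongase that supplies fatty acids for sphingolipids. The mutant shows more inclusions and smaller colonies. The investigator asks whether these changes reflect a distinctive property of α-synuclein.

A specificity control must share the test protein's destination. Sphingolipid defects can draw benign, membrane-anchored GFP into inclusions and render it toxic without disturbing soluble GFP, so soluble controls exaggerate specificity.

Direct GFP to the plasma membrane by adding Ras2's terminal nine residues to its C terminus. Express it in both strains at levels matching A53T, confirming that normal cells tolerate it. Compare the proteins' inclusion frequencies and, separately, their mutant-to-normal growth ratios. Similar responses indicate a general handling defect. Only an additional A53T effect may be distinctive.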